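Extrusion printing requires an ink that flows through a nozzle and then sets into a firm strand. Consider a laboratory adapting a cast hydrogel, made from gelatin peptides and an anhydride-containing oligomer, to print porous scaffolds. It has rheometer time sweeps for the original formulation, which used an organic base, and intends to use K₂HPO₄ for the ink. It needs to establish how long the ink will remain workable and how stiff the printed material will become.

Conventionally, all the stocks are vortexed together, but with phosphate this starts the reaction in a non-uniform mixture. The concentrated salt creates a white precipitate in the peptide solution, and a network formed before it redissolves is uneven and weak. Introducing phosphate last is expected to share this defect, although that order has not been examined separately.

Dissolution must therefore precede cross-linking. One volume of 1.04 M K₂HPO₄ is added to nine volumes of 33.3% (w/v) peptide. The two are mixed thoroughly for no less than 30 s, and always to complete clarity. Ten volumes of 7% oligomer in DMF are then added, timing begins, and the ink is vortexed for 5 s and loaded promptly.

This premix contains about 104 mM phosphate, which allows a longer working time than the 174 mM used for casting. The lower dose does not remove the need to premix. Clearing should be verified for each new gelatin or higher concentration. The printing window is then found from a fresh time sweep and a trial extrusion, and final stiffness from cured, washed samples.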